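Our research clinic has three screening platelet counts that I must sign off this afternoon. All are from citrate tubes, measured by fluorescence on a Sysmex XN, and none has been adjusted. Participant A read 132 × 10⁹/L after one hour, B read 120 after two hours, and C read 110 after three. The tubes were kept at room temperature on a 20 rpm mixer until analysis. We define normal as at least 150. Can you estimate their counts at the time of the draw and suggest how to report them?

Match each allowance to the time that tube spent rotating. Expect to lose about a sixth after one hour, a quarter after two and 30% after three. Gentle mixing encourages clumping in citrate, roughly doubling the three-hour loss, and fluorescence does not restore the missing platelets. A flat 10–20% allowance therefore falls short for B and especially C.

To calculate the estimates, multiply each raw count by 1.1 for dilution, then divide by one minus the fractional loss.

- For A, 132 × 1.1 / 0.83 is about 175.
- For B, 120 × 1.1 / 0.75 is about 176.
- For C, 110 × 1.1 / 0.70 is about 173.

All three were probably normal, and their apparent differences may simply reflect the queue. A 15% allowance would have left C at 142. Their circulating counts could be somewhat higher again, as even fresh citrate can run about 10% under EDTA.

Keep measurement and estimate separate in the report. For C, write: "The dilution-corrected count is 121 × 10⁹/L after three hours of rotation. The fresh count is estimated at roughly 170, and a repeat is advised." Individual losses vary too much for an estimate to establish eligibility.

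Redraw all three and analyze promptly. Do this even if their smears pass, because a five-platelet definition of a clump overlooks smaller ones. Choose EDTA, which is almost unaffected by mixing, unless the participant clumps in it. In that case, run citrate at once or hold magnesium sulfate upright, inverting only at the draw and before counting. On the mixer, it ends up losing about as much as citrate.

These allowances are not established across analyzers, speeds or temperatures, so verify your own routine. Run duplicate counts on paired mixed and resting tubes at baseline, 15 minutes and each hour. Compute 100 × (later − baseline) / baseline, and permit only delays whose confidence interval lies within your bias limit, for example ±4.5%. Assess each time directly, since citrate falls fastest early and a line through the origin would flatter it.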